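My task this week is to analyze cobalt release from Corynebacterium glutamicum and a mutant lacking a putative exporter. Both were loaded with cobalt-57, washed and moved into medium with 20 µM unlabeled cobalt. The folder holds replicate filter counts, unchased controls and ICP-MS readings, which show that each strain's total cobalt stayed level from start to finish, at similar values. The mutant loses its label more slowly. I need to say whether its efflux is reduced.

A rushed answer would quote the ratio of two fitted initial rates without checking their intercepts, and an intercept above the measured load would exaggerate a rate. I will check that as I fit.

Could the chase itself explain the difference? That happens when the added metal approaches a strain's inhibitory concentration and enters faster than it can be exported. Metal piles up, and label loss may slow through inhibition or internal dilution. But total cobalt stayed level here, and the strains contain similar amounts. There was no overload, so I have no reason to repeat the work with a weaker chase.

I will go ahead and fit each replicate to C(t) = C0 × exp(−kt), confirm that C0 agrees with the starting counts, and calculate k × C0. I will also compare k and the fraction of label retained, with the unchased controls alongside. If the difference holds across replicates, I will report that the mutant has lower net cobalt efflux under these conditions.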